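What else leaves when you wash out the fat? Lipid chemists shake tissue extracts with hexane and watery methanol, then throw away the hexane. Phospholipids stay, but some ceramide goes too, increasingly so as water is added. Any cleanup that sorts by a property varying among its targets changes their proportions.

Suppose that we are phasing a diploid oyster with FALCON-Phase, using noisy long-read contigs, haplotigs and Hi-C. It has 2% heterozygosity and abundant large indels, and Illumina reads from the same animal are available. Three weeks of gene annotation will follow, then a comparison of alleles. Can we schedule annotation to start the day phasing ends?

Our sorting property is the ability to align. Shared sequence stays, like the phospholipids, while haplotype-specific ends go the way of the ceramides. Annotation would miss their genes and need repeating. Unlike the chemist, we can switch the loss off, so allow time for that first. By default, FALCON-Phase trims haplotigs to their aligned span, which can cost tens of megabases.

1. Record k-mer completeness with Merqury after purging duplicates.
2. Edit the placement script to report each placed haplotig's start as zero and its end as its full length.
3. Phase, then repeat Merqury on both phases together. Release the annotation job only if missing heterozygous k-mers have barely increased.
4. Annotate the pseudohaplotypes, but compare alleles using unzip-style haplotigs aligned to the phased primaries.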